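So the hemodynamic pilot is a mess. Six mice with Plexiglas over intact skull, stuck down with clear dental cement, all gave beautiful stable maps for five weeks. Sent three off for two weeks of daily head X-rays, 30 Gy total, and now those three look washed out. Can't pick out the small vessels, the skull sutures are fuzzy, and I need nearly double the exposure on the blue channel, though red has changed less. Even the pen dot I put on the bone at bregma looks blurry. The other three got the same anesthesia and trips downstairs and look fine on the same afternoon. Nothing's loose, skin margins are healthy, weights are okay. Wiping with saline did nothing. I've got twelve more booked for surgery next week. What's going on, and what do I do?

The X-rays have most likely clouded your windows. Acrylic itself usually tolerates 30 Gy, but an implanted Plexiglas and cement window can still lose clarity, for reasons that aren't settled. The pen dot sits on the bone, so its blurring puts the problem in the Plexiglas, cement or bond, and haze or yellowing hits blue hardest. Also rule out crazing from alcohol or disinfectant used only on those three.

Postpone next week's surgery and irradiate first. Randomize the twelve to X-rays or sham, then implant both groups perhaps one to two weeks after the last fraction, as scalp and weight permit. Compare them at matched animal and window ages. You lose the baseline, but neither baselines nor shams control for haze that comes with treatment.

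Focus down through one cloudy window under a dissecting scope with side lighting. Fine cracks implicate the Plexiglas, uniform milkiness the cement, and silvery or wet patches separation from bone, which can happen while everything feels solid.

If a baseline is essential, give samples of Plexiglas, cement, both together, and cement under glass 30 Gy, and compare them with unirradiated samples over fine print in blue and red. Replace whichever clouds. Glass over minimal cement may work, but samples miss the bone interface, so first show that two or three irradiated mice stay as clear as shams throughout follow-up.

Polishing may rescue surface damage in the affected three, but don't interpret their current maps as radiation effects on the brain.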